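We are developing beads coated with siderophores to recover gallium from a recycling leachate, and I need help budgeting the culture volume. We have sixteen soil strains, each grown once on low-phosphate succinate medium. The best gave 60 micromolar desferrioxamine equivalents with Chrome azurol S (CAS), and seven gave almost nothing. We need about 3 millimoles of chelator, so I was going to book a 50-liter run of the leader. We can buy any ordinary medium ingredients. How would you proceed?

Hold the booking, because both the strain and the volume rest on one medium. Your seven apparent failures could include a strain that makes hundreds of micromolar on glucose. Moving everything to glucose would risk missing those that need succinate, so compare them side by side.

First, preculture all sixteen in rich broth and give the cells three saline washes. Inoculate M9-type medium, omitting iron, with either 20 mM glucose or succinate. If capacity permits, include a third series with 5 mM benzoate.

Second, test full phosphate, about 70 mM, against a tenth of that on a handful of strains. Note growth and final pH, and adopt full strength if titers improve. Economizing on phosphate for the assay's sake could nearly triple the volume you need, although the penalty varies with strain and buffering.

Third, harvest samples at 3, 5, and 9 days to locate each peak. Dilute full-phosphate supernatants and sterile medium fivefold with water, going further if readings exceed the linear range. Prepare desferrioxamine B standards in matching diluted medium, which should behave like water with the reagent. Use low phosphate where dilution erases a weak signal.

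Fourth, add CAS, let the color settle, and measure at 630 nm. Convert (blank − sample)/blank to concentration from your standards, then multiply by the dilution. Cross-check on CAS agar. A halo from a liquid-negative strain, or poor liquid growth, warrants another medium.

Fifth, shortlist strains by their best titers, treating near matches as ties. Try 0.2–1% iron-free casamino acids on these, as it may raise output further.

Finally, confirm that each finalist's immobilized product captures gallium, which a dye response cannot guarantee. Estimate liters as 3,000 micromoles divided by the product of micromolar titer and fractional purification recovery. Because CAS equivalents are approximate, check the recovered amount in a small batch before reserving the fermenter.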